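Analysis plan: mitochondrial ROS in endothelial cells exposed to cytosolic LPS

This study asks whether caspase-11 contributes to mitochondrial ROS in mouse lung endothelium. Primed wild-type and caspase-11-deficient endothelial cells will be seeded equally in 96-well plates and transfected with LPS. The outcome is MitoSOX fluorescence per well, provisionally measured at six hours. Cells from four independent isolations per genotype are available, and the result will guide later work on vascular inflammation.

The primary comparison will be made with and without glycine. Caspase-11 drives pyroptosis, so wild-type wells may lose cells that knockout wells retain, making a direct comparison underestimate wild-type ROS. Glycine suppresses this rupture while allowing GSDMD pores to act.

1. Each genotype will have unstimulated and LPS-transfected wells, both with and without 5 mM glycine. Glycine will be added one hour before transfection and maintained in all media, stains, washes and reading buffer.
2. Supernatants will be collected before staining for lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated).
3. ROS will be interpreted only if glycine reduces wild-type release to approximately the knockout level. Otherwise, we will use less LPS or an earlier endpoint. This check is essential because the approach rests on limited evidence from infected macrophages. SYTOX cannot substitute, since it passes through pores.
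4. Cells will be loaded with 2 µM MitoSOX for 30 minutes at 37°C, washed gently, and read in imaging buffer at 510/580 nm.
5. Blank-subtracted readings will be divided by the unstimulated value for the same genotype and glycine condition. A two-way ANOVA across independent experiments will test the interaction between genotype and glycine.
6. We will verify that cell counts are comparable, that glycine does not shift baseline fluorescence, and that 20 µM MitoTEMPO, given one hour before transfection, lowers the response. Selected wells will be imaged for nuclear MitoSOX, because protected cells may remain permeable and have depolarized mitochondria.

A wild-type excess that emerges with glycine will support a caspase-11 contribution obscured by lysis. Equal signals with matched LDH will count against a large contribution at that endpoint. The design does not correct for detachment or apoptosis, and it cannot separate direct mitochondrial injury from the effects of plasma membrane pores.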